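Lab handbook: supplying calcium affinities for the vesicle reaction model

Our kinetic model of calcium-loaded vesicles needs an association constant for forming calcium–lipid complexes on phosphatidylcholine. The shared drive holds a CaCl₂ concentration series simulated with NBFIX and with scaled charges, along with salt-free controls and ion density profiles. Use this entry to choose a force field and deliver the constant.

1. Count calcium ions lying within 0.325 nm of any phosphate or ester carbonyl oxygen, once each per frame. Integrating a density peak would include hydrated ions at that depth and could hide NBFIX's much weaker binding.
2. Check that each model's first calcium–oxygen radial distribution minimum lies near this distance, so that you capture only direct coordination.
3. Divide the average by all lipids in both leaflets, because the constant needs occupancy per lipid.
4. Obtain free calcium as 55.5 M times the ion-to-water ratio farthest from the membrane, since binding depletes the solution.
5. Verify repeated binding and release, because trapped ions also give steady counts.
6. Choose the model whose occupancy curve best follows the experimental isotherm. For independent support, compare salt-induced changes in headgroup α and β order parameters with NMR. Expect scaled charges to fall slightly low and NBFIX well below.
7. Deliver the low-concentration slope of occupancy against free calcium as an apparent constant, since accumulating charge discourages further binding.
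8. Repeat the comparison with carboxylate oxygens included for vesicles containing phosphatidylserine. NBFIX may not bind less there, and the order parameter check is unreliable.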